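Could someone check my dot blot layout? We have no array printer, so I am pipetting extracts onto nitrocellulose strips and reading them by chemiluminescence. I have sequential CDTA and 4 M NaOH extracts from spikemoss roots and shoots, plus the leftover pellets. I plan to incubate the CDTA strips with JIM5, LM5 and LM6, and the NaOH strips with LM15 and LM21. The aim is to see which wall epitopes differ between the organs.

Your layout follows the usual rule of pectin in chelator and hemicellulose in alkali, but in spikemoss that rule sends the pectin antibodies to the extract with little pectin signal. Homogalacturonan, galactan and arabinan epitopes are released effectively only by NaOH. This happens in the extraction tube, so spotting by hand makes no difference. You could get faint dots for both organs and miss a real contrast.

I would do it this way.

1. Give JIM5, LM5 and LM6 a NaOH strip each. This is the change that matters most. It is tempting to omit JIM5 because it prefers partly methyl-esterified homogalacturonan and alkali removes esters, but it can still detect the polymer after 4 M NaOH.
2. Add a NaOH strip for LM19, which binds unesterified homogalacturonan. Labs differ in how well JIM5 works after alkali, and this shows whether it is missing material.
3. Run CDTA strips with the same four antibodies as stocks permit. LM15 and LM21 can stay on NaOH for characterized spikemoss material. The evidence rests mostly on one species, so pilot everything on both extracts if your species or organs are untested.
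4. Neutralize the alkali extracts, spot serial dilutions matched by starting wall mass, and image paired strips together without saturation.
5. Subtract background and divide each antibody's NaOH signal by the sum of its CDTA and NaOH signals. Retire an extract only when it contributes negligibly across organs and replicates.
6. If a signal surprises you, pretreat spare strips with rising doses of an enzyme specific for that polymer. The dots should weaken relative to buffer-treated ones.
7. Before describing either organ as low in pectin, analyze sugars in the starting walls, extracts and pellets, and consider labeling sections. Simply extracting for longer is no cure.

Your ratios will describe where the signal appears. They cannot give polymer mass or esterification in the living plant.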